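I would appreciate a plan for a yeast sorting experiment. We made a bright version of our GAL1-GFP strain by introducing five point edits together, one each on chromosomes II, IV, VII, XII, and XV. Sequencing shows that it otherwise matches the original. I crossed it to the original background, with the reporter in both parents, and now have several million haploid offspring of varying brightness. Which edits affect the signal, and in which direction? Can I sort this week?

Yes, go ahead with the cells you have. Additional unselected crossing is worth considering when parents carry many linked variants, because neighbors with opposite effects can conceal each other. Even there, results vary between labs, and you would need to check the gain against a single cross. Your five edits lie on five different chromosomes, so they already assort independently. More meioses would separate them no further.

Collect haploids of one mating type and sort about 100,000 cells from each 5% tail of size-corrected GFP. Keep samples from before and after a sort that ignores GFP, which will reveal shifts caused by growth or handling.

Sequence the five sites deeply in every sample. For each site, calculate G = 2Σ O ln(O/E) from the observed and expected allele-by-pool counts, and compare it with the control value. Enrichment in the bright pool means that an edit raises the signal, while enrichment in the dim pool means that it lowers it. No smoothing is needed. Confirm the directions in an independent replicate.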